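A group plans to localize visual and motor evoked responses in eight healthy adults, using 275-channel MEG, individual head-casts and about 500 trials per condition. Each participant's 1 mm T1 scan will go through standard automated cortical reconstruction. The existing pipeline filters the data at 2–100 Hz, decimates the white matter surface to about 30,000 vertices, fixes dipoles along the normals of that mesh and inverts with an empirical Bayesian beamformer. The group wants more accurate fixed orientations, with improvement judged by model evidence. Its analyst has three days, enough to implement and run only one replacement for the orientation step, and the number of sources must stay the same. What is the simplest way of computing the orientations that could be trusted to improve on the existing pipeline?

The obvious replacement is to take normals from the full-resolution white surface at the retained vertices. This removes the distortion caused by decimation, but still assumes that current flows perpendicular to the gray–white boundary. The signal arises mainly from pyramidal dendrites running toward the pia, and where cortex curves or changes thickness, a single boundary may represent their direction poorly. Fine-mesh normals also inherit local segmentation noise.

Averaging normals over patches would reduce that noise, but keeps the same assumption and can blur tight folds. A smooth vector field through the cortical ribbon would use both boundaries, but implementing and checking one could exhaust the three days.

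Standard reconstruction offers a shortcut. The pial surface is grown from the white surface with vertex correspondence preserved, so the line joining each pair approximates the local column. Real columns can curve, but a dipole represents net current, which for uniform flow along a curved path points from one end to the other.

Could the gain be too small to detect? Head movement, coregistration error and noise can mask orientation differences, but head-casts and 500 trials limit all three. Could the pairing be wrong? It would be if the surfaces were decimated independently, which is avoidable. Unchanged source positions and data also keep the evidence comparison fair.

The analyst should therefore use the unit vector from each retained white matter vertex to its corresponding pial vertex, recompute the lead fields and compare free energy within participants, with everything else fixed. Pairs should be identified through the original vertex indices, and near-zero-length links, as on the medial wall, should keep their existing normals. Higher evidence than the current pipeline is likely in most participants, although an advantage over full-resolution normals is less certain.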